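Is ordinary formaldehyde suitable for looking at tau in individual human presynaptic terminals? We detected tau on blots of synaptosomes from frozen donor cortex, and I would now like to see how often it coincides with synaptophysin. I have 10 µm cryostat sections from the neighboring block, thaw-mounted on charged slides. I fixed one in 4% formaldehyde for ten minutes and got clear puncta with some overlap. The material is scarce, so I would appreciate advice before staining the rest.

Yes, carry on with formaldehyde. The case that calls for a different fixative is a suspension of isolated synaptosomes, which formaldehyde can bind into clumps that mimic colocalization. Your synaptosomes were used only for blots. What you are imaging is sectioned tissue mounted on a slide, where terminals cannot drift into each other during fixation.

Let the remaining slides come to room temperature and dry, following your usual precautions for unfixed human tissue. Cover each section with 4% formaldehyde in PBS for the same ten minutes that worked before. Rinse in three changes of PBS, then quench for ten minutes in 100 mM glycine. Permeabilize with 0.1% Triton X-100 for ten minutes and block for an hour in serum from the species in which your secondaries were raised.

Leave the tau and synaptophysin antibodies on overnight in a humid box in the refrigerator, at the dilutions you have already tried. The next day, wash well, incubate with secondaries for an hour in the dark, wash again, and coverslip in antifade medium.

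Set aside a little tissue for controls. An unstained section matters particularly in adult human cortex, because lipofuscin fluoresces in several channels and can look like double labeling. Omitting the primaries tests for nonspecific secondary binding, and staining each marker alone tests for signal leaking between channels.

Acquire unsaturated confocal stacks, scanning the channels sequentially. Outline the synaptophysin puncta, decide on a tau threshold and overlap rule, and calculate the number of tau-positive puncta divided by all synaptophysin puncta. Repeat the calculation with the tau image rotated within an evenly stained region to estimate coincidental overlap, and report both values for each donor.

Bear in mind that a tau-containing axon passing beside a terminal may be unresolved by confocal imaging. If your conclusion depends on tau being inside the terminal, confirm a subset at higher resolution.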